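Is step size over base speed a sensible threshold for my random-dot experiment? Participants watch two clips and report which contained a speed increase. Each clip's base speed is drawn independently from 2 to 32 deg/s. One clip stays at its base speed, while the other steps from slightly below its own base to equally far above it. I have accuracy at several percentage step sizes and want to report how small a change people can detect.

Yes. The full step causes trouble when it straddles a speed shared with the constant clip. People can then compare end speeds, which differ by half the step, so the reported threshold looks inflated beside ordinary discrimination.

Your clips have independent base speeds over a range far wider than the steps, so knowing which ended faster is practically useless. Participants have to judge the change within a clip. Fit accuracy against (end speed − start speed)/base speed, read off the 75% point, and report it with that definition and a confidence interval.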